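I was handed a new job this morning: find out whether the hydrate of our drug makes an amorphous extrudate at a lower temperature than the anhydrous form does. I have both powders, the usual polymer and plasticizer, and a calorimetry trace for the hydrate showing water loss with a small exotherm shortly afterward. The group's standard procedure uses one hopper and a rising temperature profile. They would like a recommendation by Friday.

A quick pair of standard runs could have me wrongly reporting that the hydrate is no better. Its advantage would be the temporary disorder left by departing water, and that exotherm probably marks the end of it. With one hopper, the drug might be crystalline again before the polymer flowed. I would effectively be testing the anhydrous form twice.

So I need the carrier fluid first. I'll melt polymer and plasticizer upstream, then cool them to where the hydrate loses water, safely short of the exotherm. I should probe that temperature and make sure there is enough plasticizer to keep torque manageable. The drug, still fully hydrated, goes in there from a second feeder. A 90° kneading block must follow at once, since cooling alone won't stop unmixed particles from recrystallizing.

The anhydrous powder gets identical treatment at the same dry loading, and I'll search both strands for crystals with the polarizing microscope. There is little precedent across drugs, so I can't promise a difference. Even a clean strand will leave dissolution and storage questions open on Friday.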